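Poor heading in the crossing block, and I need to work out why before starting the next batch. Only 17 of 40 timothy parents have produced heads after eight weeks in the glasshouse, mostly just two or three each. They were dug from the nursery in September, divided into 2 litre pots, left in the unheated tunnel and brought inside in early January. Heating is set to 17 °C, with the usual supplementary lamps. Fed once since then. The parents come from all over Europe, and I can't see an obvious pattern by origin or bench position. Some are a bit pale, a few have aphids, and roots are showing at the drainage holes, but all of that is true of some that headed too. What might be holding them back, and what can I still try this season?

My best bet is that the days are too short. Timothy needs long days to head, roughly 13 to 16 hours or more depending on genotype. January and February daylight is far below that, and ordinary supplementary lighting often runs for only 12 to 14 hours. A marginal daylength would give just this sort of sparse, patchy heading.

In order of likelihood, I would consider these causes:

1. The photoperiod is inadequate. Check the timer and log the light overnight, because lamps under automatic control may not run when you think. Give 18 hours, or 20 for northern material. If the lamps are LEDs or fluorescents with little far-red, add incandescent or far-red flowering lamps.
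2. Some parents are simply slow. Eight weeks is not long at 17 °C in winter light, especially for late types. Slit two large tillers from several plants without heads and examine the tips under a microscope. Developing heads mean you need only wait, while vegetative tips point to daylength or chilling.
3. Some had too little cold, as a tunnel can be mild in autumn. Much timothy heads without it, but northern types can require it at 16 hours, and origin is only a rough guide. Side tillers need more cold than main ones, which could explain so few heads per plant. Suspect this if tips are still vegetative after a month of proper long days, even on elongating stems.
4. The plants are underfed. This could limit head numbers, although it does not explain which parents headed. Give a balanced liquid feed weekly, and treat the aphids while you are at it.

This season, extend the day and feed now, and expect new heads in about five to seven weeks. Try 20 hours on any parent with vegetative tips, since very long days can replace cold in at least some northern types. Hold early parents somewhere cool and bright, around 10 °C, to help flowering overlap. If spare plants remain in the nursery, they should head naturally in early summer and give you a second chance at missing crosses.

For the next batch, pot up large divisions, leave them cold until late January (aim for 12 to 15 weeks near 5 °C), and give 18 to 20 hours from the day they come in. Bringing duplicates in two weeks apart makes matching parents much easier.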